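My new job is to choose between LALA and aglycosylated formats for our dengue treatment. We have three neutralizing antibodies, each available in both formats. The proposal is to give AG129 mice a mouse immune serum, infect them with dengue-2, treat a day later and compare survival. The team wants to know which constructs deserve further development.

I first need to verify that all six constructs have lost Fcγ receptor binding and still neutralize. Then I need to consider what a failure would mean. Some silenced antibodies cannot rescue these mice from disease enhanced by one mouse serum, yet succeed with a human serum. I don't know whether the order of two formats would change, but one serum cannot justify abandoning either.

I'll titrate the mouse serum and three human sera on K562 cells, ideally all immune to dengue-1. Each matched pair goes on the same plate at 1,000 ng/mL, with a strong antibody and a nonbinder, against each serum's peak enhancing dilution and its threefold neighbours. Bringing 48-hour infection under about half that with serum alone will be my working pass mark. One pass where the nonbinder fails keeps a construct in play. Failure everywhere, while the strong antibody works, sends it to the bottom.

Suppression hasn't been shown to rank better than neutralization, so I'll use both. After mouse confirmation, I'll recommend constructs that protect against both kinds of serum and bank those that manage only one.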